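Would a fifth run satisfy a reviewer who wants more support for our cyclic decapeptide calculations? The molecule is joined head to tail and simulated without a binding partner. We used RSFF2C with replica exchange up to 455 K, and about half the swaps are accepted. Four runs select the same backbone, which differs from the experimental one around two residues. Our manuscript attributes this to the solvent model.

Use that time for a hotter ladder, leaving the force field and solvent alone. RSFF2C derives from Amber14SB, and paired ψ flips can remain blocked at 455 K however readily replicas swap. Another repeat would inherit the blockage. If your backbone loses weight at 300 K once flips become frequent, sampling is implicated. Also test another sampler and, independently, other ψ parameters. Base your predicted structure on the largest cluster pooled across protocols, whose errors usually differ. Until then, describe trapping as likely but unconfirmed, and withdraw the solvent claim.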